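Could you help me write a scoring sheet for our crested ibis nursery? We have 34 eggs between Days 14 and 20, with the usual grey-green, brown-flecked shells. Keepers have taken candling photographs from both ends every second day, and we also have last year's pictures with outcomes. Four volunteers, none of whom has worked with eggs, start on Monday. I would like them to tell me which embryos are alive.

Build the sheet around the edge of the air cell. The poultry habit of looking for vessels or a blood ring transfers poorly to photographs of flecked shells, and volunteers who need to see vessels will write off living embryos.

Print this beside age-matched examples from last year: "Locate the bright space at the blunt end. If it meets the dark contents along a clean, smooth line, record ALIVE. If the line is smeared or the space is vague, record NOT ALIVE. Record UNREADABLE for a bad picture. Never count missing vessels as death."

That line sharpens over Days 7–12, so your eggs are old enough. For borderline cases, an evenly dark, well-outlined shadow at the pointed end favors life. Infertile eggs lack the clean line too, so check Days 4–6 for the growing shadow of a fertile egg.

The cue is unproven on its own, and beginners often disagree. Run a blind pilot on unused archive pictures, calculating each volunteer's fraction correct for living and dead embryos separately, plus kappa for agreement. Have an experienced keeper recandle any egg before discarding it.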